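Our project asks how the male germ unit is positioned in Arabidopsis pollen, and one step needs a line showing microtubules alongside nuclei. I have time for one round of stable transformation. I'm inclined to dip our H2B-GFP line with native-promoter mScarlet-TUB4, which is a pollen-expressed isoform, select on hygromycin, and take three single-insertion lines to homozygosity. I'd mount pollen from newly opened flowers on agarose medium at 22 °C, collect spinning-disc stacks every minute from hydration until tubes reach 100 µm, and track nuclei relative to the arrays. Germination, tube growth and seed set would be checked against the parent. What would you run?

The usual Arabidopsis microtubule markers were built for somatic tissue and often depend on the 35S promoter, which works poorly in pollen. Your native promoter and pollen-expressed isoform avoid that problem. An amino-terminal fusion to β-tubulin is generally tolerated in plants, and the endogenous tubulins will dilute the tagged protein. Being expressed and tolerated is only part of a reporter's job, though. What assures you that it will give visible filaments in a newly hydrated grain, where your recording starts? Success in somatic cells, or even in tubes, does not settle that, and your fertility checks cannot address it.

This is a point where a small amount of experimental evidence has supplied what reasoning cannot. In Arabidopsis grains, tubulin fusions generally look diffuse although antibodies show that arrays are present. Your construct would probably label tubes while missing the early arrangement around the nuclei. The microtubule-binding domain of MAP4 tends to work in both places.

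Use your transformation to put LAT52::mCherry-MBD into the H2B-GFP line. Experience with these markers is mixed across laboratories, so look at T1 pollen a few minutes after wetting and again after germination, keeping moderately bright lines with filaments at both times. Reject any that look more bundled than wild-type pollen stained for β-tubulin, then take three to homozygosity and image as you intended.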